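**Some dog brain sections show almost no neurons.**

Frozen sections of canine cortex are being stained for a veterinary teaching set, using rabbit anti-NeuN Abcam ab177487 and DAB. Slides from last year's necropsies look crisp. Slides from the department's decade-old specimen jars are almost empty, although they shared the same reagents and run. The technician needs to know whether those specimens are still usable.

Try another antibody before discarding anything, because longer development cannot replace missing binding. In human cortex, ab177487 tolerates a year of formalin but may fail by five. Mouse Abcam ab104224, also monoclonal, can tolerate twenty. Use it at 1:5,000 with an anti-mouse secondary, and judge by performance rather than clonality. Evidence is sparse and reports conflict, so verify it on your oldest and newest dog specimens, confirming neurons with cresyl violet. Compare darkness only between similarly stored brains, since NeuN, Iba1 and Nissl tend to weaken while GFAP may intensify.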